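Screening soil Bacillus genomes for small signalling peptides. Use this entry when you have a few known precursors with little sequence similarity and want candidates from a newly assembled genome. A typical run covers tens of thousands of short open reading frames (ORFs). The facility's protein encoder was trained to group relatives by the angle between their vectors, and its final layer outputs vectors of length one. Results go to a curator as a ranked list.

Most people would start with cosine similarity, and that is appropriate here. Cosine can lose divergent peptides in genome-wide searches of mean-pooled ESM-1b vectors, possibly by discarding useful magnitudes. Our encoder produces unit vectors by design, so there is no magnitude to discard. Squared Euclidean distance equals 2(1 − cosine) and would return the same order.

1. Collect ORFs of 30–150 residues in all six frames, because routine annotation misses small genes.
2. Encode the ORFs and complete precursors with identical settings so that their scores are comparable.
3. Calculate Σqᵢxᵢ for query q and ORF x, and sort descending. For unit vectors, this sum is the cosine.
4. Verify that known precursors recover each other among the five best hits in a full genome, omitting self-matches. Reports on metrics vary among labs, so do this before trusting a negative.
5. Send the curator ORFs that several queries rank highly, since agreement helps set priorities.
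6. Include the neighboring genes, because similarity alone does not establish function.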